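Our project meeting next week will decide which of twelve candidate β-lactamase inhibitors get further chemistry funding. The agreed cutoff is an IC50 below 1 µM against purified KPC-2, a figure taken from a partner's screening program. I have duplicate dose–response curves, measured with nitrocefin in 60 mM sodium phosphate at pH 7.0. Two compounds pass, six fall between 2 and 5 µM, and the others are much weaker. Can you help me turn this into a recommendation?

The natural move is to sort by IC50 and drop everything above the line, but that could discard six useful compounds. Phosphate binds KPC-2 competitively, with a Ki close to 7 mM. At 60 mM it occupies most of the otherwise free enzyme, so active-site inhibitors can appear severalfold less potent. That is enough to explain your near misses.

Find out the buffer, salt, substrate concentration and preincubation time behind the partner's cutoff, because it only transfers between matching assays. If they used your conditions, the line holds for apparent values.

Otherwise, retest before deciding. For potency with little buffer interference, use pH 7.0 HEPES at 10 mM, with 150 mM NaCl and 0.1 mg/mL BSA. Remeasure the nitrocefin Km there, then rerun the compounds alongside an avibactam control. Verify the medium by comparing saturation curves from 10 to 100 mM buffer, all brought to one ionic strength with NaCl. A higher Km at the same kcat reveals competition.

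Don't simply divide the old values by 1 + 60/7, since each shift depends on the substrate level and how the compound binds. Base the funding recommendation on the remeasured potencies.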